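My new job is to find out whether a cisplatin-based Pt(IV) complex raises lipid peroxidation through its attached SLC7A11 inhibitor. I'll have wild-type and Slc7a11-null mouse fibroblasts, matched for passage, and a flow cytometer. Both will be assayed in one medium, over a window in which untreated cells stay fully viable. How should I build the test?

Spontaneous death of the null cells would be the usual fear, but the chosen window avoids it.

What bothers me is that the target also supplies material for activating the compound. Remove something with both jobs, and I can't tell whether the drug had nothing to hit or never got unpacked.

SLC7A11 imports cystine, and blocking that import can slow Pt(IV) reduction. My nulls might release less of both payloads, leading me to assign platinum's effects to the inhibitor. Evidence varies among labs, and for these fibroblasts it's only a suspicion.

So a missing response won't prove mechanism, even with a raised baseline and headroom. Nor can glutathione tell me about activation, since protein cysteines may be responsible. I'll give both lines vehicle, complex, free cisplatin, free inhibitor and the free pair at matched doses, with RSL3 to check headroom. Cisplatin skips the reduction. To decide, I'll compare total cellular platinum between lines, and follow intact complex and liberated inhibitor by LC-MS at three times.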